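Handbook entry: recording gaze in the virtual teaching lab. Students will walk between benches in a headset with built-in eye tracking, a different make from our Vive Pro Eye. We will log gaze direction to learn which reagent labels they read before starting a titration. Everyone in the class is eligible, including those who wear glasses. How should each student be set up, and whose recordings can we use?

1. Warm the headset until its lenses and the student's glasses stay clear when worn, because cold headsets tend to fog.
2. Keep any light-blocking rubber off the lenses. Informal experience with the Vive Pro Eye is that glasses fold its lower flaps over the tracker's illuminators, sometimes leaving the view clear, and that calibration generally succeeds with them folded down. Other makes may differ, so look inside.
3. Calibrate with glasses on. After a failure, inspect for rubber and fog, refit and retry. Blaming the prescription could lose you a trackable student.
4. Validate every session, since a pass can conceal poor tracking. Show head-fixed targets covering the labels' positions and depths, skip 0.5 s of each and analyze the next 1 s. The mean angle between gaze and eye-to-target directions is accuracy, and its standard deviation is precision.
5. Pilot with glasses wearers walking. They track worse on the Vive when seated and looking within ±15° of center, but this setup needs its own check.

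Use recordings whose errors allow neighboring labels to be distinguished, and refit and remeasure the other students.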